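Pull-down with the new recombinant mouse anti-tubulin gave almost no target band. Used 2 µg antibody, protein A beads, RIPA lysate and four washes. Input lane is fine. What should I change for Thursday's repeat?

Switch to protein G beads. My best bet is that your antibody is mouse IgG1, which binds protein A weakly and is easily lost over four RIPA washes. Check the datasheet, since IgG2a and IgG2b should bind protein A well, while a fragment without an Fc needs a tag-specific resin.

The next suspect is RIPA, as its SDS and deoxycholate can disrupt antibody binding. Try 50 mM Tris pH 7.5, 150 mM NaCl and 1% NP-40 with protease inhibitors. Otherwise, the antibody may only recognise denatured tubulin, so check whether it is validated for IP.

On Thursday, run both lysis buffers side by side with an isotype control. Use 2 µg antibody and about 500 µg lysate overnight at 4 °C, capture on 25 µL protein G slurry for one to two hours, and wash three times in the matching buffer.

Keep the unbound fractions and probe those and the eluates with anti-mouse secondary alone. Little antibody in the eluate means capture failed, whereas plenty of antibody without tubulin points to the buffer or epitope. If neither buffer works despite good capture, move to an IP-validated clone.

Tubulin runs almost on top of the heavy chain at 50 kDa, so detect it with a rabbit anti-tubulin and a cross-adsorbed secondary to avoid a convincing false band.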